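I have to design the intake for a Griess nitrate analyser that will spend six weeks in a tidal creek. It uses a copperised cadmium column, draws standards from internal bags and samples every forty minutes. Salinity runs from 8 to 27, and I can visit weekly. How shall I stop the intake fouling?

Any biocide I fit will touch every sample and no standard. If it dissolves and hinders detection, calibration will look perfect while the samples lose signal. Peptide chemists see something similar when a cleanup step yields fewer identifications, probably in part because it passes on detergents that suppress ionisation.

My instinctive choice, copper, would supply the contaminant here, and the creek would seem poorer in nitrate than it is. Copper intakes can cost 20–90% of the reading, apparently because Cu(I), stabilised by estuarine thiols and chloride, destroys the diazonium intermediate. Clean test solutions miss this, and the column's metallic coating proves nothing about dissolved copper.

I'll use 0.45 µm polyethersulfone in a plastic holder and guard, change it weekly, and confirm that interval on site. Bottles collected away from the intake at high and low water should then match the analyser.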